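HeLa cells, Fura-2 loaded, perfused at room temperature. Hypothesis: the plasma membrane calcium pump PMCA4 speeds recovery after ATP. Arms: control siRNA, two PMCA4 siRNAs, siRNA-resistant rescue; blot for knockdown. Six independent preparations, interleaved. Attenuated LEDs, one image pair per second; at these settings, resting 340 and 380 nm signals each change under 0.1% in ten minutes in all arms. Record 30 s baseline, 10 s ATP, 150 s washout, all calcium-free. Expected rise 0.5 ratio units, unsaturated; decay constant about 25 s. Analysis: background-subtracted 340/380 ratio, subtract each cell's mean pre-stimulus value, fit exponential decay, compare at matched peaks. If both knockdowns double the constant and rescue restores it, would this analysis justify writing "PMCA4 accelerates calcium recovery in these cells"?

The claim requires that the fitted constant track calcium recovery and that its change be attributable to PMCA4. Subtracting a single baseline value assumes that the baseline holds still, and bleaching or dye loss could otherwise distort the tail. Here, however, each channel changes by under 0.1% in ten minutes, so the ratio should drift by at most about 0.2%. For a resting ratio near one, that is 0.002 units against a rise of 0.5, far too little to double the constant.

The recording must also capture the decay. One pair per second samples a 25 s constant amply, and 150 s still covers three time constants after doubling. The ratio is not strictly linear in calcium, but the responses are unsaturated and compared at matched peaks, so modest curvature is a poor explanation for a twofold difference. Matching also addresses the dependence of clearance on response size.

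Attribution is the remaining question. Calcium-free solution removes influx as a source of prolonged signal. Uptake into stores and mitochondria will contribute to recovery, but the sentence claims only that PMCA4 speeds it, without assigning a share of the flux or excluding indirect effects. Differences in dye loading or solution exchange could alter kinetics, yet chance differences would have to follow both knockdowns and reverse with rescue across six interleaved preparations. The two siRNAs, blot and resistant construct likewise answer the off-target concern.

None of these risks undermines the inference. If both knockdowns double the constant and rescue restores it consistently across the preparations, the analysis justifies writing "PMCA4 accelerates calcium recovery in these cells" for the conditions described. I recommend proceeding as planned.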